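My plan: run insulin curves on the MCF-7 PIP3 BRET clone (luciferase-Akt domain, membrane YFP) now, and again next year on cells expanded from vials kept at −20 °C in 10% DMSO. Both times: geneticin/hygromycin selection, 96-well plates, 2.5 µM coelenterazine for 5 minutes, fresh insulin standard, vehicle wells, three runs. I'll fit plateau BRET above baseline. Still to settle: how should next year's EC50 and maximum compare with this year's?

Let's start with what has to survive the year, because the comparison needs living cells. We have 10% DMSO, roughly 1.4 M, which starts freezing a few degrees below zero. At −20 °C, roughly a quarter to a third of the vial is still liquid, so the cells sit in channels with DMSO and salts concentrated some three- to fourfold. Molecular motion effectively stops only below about −130 °C. We are 110 degrees above that, so membrane damage, chemical decay and ice recrystallization all continue.

Now we set the rates side by side. Mammalian cells held like this typically lose viability over days to weeks, and we need 52 weeks. As a rough illustration, take a million cells per vial and a generous half-life of one week. We have about a hundred left at three months and less than one at five months. Even keeping 1% for the year would need a half-life near eight weeks, which is implausible here.

Could freezing and thawing instead shift sensor expression or insulin responsiveness? With proper banking, a few recovery passages and continued selection, we would expect little change against ordinary run-to-run scatter of perhaps twofold in EC50. Here it would matter only if rare survivors grew out, and those might have a different donor-to-acceptor ratio and hence a different maximum. Antibiotics and fresh insulin would not correct that.

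So next year we most likely have no EC50 or maximum to compare, because the vials will not yield a growing culture. We should bank healthy cells now, cooling at about 1 °C per minute to −80 °C, moving them to liquid nitrogen vapour and test-thawing one vial. If the only stock is already at −20 °C, we should try to rescue it immediately. From a proper bank at matched passage, we would expect about the same EC50 and maximum as this year.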